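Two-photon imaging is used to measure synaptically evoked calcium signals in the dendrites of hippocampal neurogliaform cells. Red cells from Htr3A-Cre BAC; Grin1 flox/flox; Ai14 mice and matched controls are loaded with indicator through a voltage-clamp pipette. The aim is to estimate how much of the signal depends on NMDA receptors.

If a fraction f of labeled cells changes by D, the pooled signal changes by fD. Here, expect roughly a quarter to be null and half to retain NMDA/AMPA ratios above 1, at either P6–11 or P16–21. Pooling therefore yields about D/2. Nkx2.1-Cre brings f near 1 with the same allele, so check these provisional fractions for each driver.

To recover D, divide every imaged cell's isolated NMDA peak (+50 mV) by its AMPA peak (−70 mV). Compare cells below the control minimum with escapers in the same slices.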